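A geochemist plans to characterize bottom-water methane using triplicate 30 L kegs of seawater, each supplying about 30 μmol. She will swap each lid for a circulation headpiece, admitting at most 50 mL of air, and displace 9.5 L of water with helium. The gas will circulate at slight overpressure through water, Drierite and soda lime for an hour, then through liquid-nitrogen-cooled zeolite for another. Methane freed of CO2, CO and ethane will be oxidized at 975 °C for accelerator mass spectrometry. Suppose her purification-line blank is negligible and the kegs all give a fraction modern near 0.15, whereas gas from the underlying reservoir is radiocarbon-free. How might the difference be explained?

The bottom water most likely contains fossil reservoir methane mixed with a second, younger source, probably methane made by microbes in shallow sediments. If that source has a fraction modern near 1, it supplies about 15% of the total. If it comes from older carbon, say at 0.5, it supplies about 30%.

Each keg would need about 4.5 μmol of modern carbon to give this result. The air admitted during the lid swap cannot provide that, because 50 mL at roughly 2 ppm holds only 4 nmol of methane, about a thousand times too little. Carbon dioxide from the air and seawater is removed before oxidation, and the line blank is negligible. Ordinary background seawater methane, at a few nanomolar, is also far too scarce beside the 1 μM in these samples. Partial oxidation in the water cannot put radiocarbon into methane that had none.

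The methane is therefore probably mostly fossil, with a real younger contribution whose exact share depends on the age of its carbon.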